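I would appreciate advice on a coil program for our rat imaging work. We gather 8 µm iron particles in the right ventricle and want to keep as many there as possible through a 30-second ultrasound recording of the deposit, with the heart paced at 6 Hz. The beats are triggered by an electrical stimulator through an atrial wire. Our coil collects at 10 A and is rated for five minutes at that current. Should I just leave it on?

Keep the coil at a steady 10 A from injection until the recording ends. Long intervals at zero field matter when loose particles must themselves trigger beats, apparently by lifting from the wall and striking it again. Your atrial wire supplies the beats, so the iron only has to stay put, and interrupting the field would lose particles for no benefit. Allow 30–60 seconds after injection for collection, confirm electrical capture as you normally would, and take your recording. Watch the coil temperature and stay within its rating.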